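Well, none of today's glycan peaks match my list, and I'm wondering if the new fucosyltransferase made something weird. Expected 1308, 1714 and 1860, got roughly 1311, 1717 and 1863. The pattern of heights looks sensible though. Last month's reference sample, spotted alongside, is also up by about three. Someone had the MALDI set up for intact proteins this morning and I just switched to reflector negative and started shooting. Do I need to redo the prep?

No, keep the prep. This is almost certainly calibration, because last month's reference moved by the same amount and your new fucosyltransferase can't have caused that. You probably carried over settings or a calibration from the protein run.

Load your usual reflector negative glycan method in full, since switching modes alone may leave the extraction delay, voltages and laser power unsuitable. Let the voltages settle for a few minutes, then calibrate in that mode using a peptide mix or labeled dextran ladder covering roughly m/z 1000 to 2500, spotted near your samples. Keep the laser just above threshold, as excess power broadens and shifts peaks.

Reshoot the reference first. Assuming these are 2-AA-labeled glycans, the monoisotopic peaks should land within about 0.2 of 1308.5, 1714.6 and 1860.7. Then reacquire your existing sample spots. If the reference is still off, check that the isotopes are resolved and the software is picking the first one, reseat the plate, and ask the instrument manager if it persists.

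If you can't get back on the machine, recalibrate today's spectra against the known peaks in the neighboring reference. Once the masses line up, compare 1860 relative to 1714 with a sample lacking the new enzyme. That gap of 146 is one fucose, so you may well have the product you wanted.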